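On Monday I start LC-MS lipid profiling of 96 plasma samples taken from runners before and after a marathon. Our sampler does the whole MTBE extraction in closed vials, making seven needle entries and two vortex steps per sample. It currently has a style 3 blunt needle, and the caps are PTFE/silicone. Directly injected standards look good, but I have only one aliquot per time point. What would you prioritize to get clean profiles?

Swap those septa for plain, unbacked PTFE discs. Seven entries will fracture the facing on your present caps, and vortexing will carry MTBE into the silicone, releasing polysiloxanes that can suppress your lipids. The discs should reduce those peaks on the order of a hundredfold.

Mount a conical side-port needle too, as your blunt one can core them. They work without resealing, provided you keep vials around 4°C and finish promptly.

Results may vary by supplier, so before Monday, take blanks through the entire routine and look for peaks 74.019 Da apart.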